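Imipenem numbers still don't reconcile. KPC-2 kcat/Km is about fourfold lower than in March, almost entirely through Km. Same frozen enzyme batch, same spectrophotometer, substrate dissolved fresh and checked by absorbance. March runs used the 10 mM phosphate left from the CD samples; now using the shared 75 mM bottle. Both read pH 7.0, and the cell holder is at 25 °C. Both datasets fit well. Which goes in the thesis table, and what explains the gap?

The likeliest explanation is the phosphate concentration, which went up 7.5-fold. Phosphate competitively inhibits KPC-2, probably by occupying the pocket that binds the substrate's carboxylate, so Km rises while kcat barely changes: Km,app = Km × (1 + [phosphate]/Ki). With a Ki of roughly 7 mM, going from 10 to 75 mM predicts nearly a fivefold rise, close to your gap. The exact size for imipenem is less certain, and higher ionic strength could also weaken binding. Both datasets can be correct for their own buffer, and the curves stay hyperbolic, so good fits wouldn't reveal the problem.

For the table, use whichever buffer matches your other substrates and variants, state its concentration and label values measured in phosphate as apparent. If imipenem stands alone and you can't remeasure it, use the March value, labeled as 10 mM phosphate, and footnote the 75 mM result. Don't average them or treat March as uninhibited, since even that Km is probably about twice the phosphate-free value.

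One afternoon should settle it. Run curves from a single enzyme dilution and imipenem stock in fresh 10 mM phosphate, fresh 75 mM phosphate, the shared buffer, and 10 mM phosphate with about 130 mM NaCl to match the ionic strength. Each needs its pH checked at 25 °C and an enzyme-free blank.

If only the high-phosphate buffers raise Km, it's phosphate itself, and adding 25 and 50 mM points at matched ionic strength will give you a Ki from the linear rise in Km. If NaCl does the same, it's a general salt effect. If only the shared bottle is off, replace it and repeat the runs that used it. If fresh 10 mM buffer doesn't recover the March value, reanalyze both sets of raw traces with the same rate window, substrate range and extinction coefficient before quoting either.

For a phosphate-free value, which is the best one to tabulate if your other entries can match it, add a curve in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Keep phosphate carryover below 0.5 mM, and check a second HEPES concentration at matched ionic strength, because concentrated HEPES can also raise Km. Before finalizing the table, check which other measurements were made after the bottle changed, including inhibitor IC50 values, since a buffer effect there could pass for a substrate, inhibitor or mutant difference.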